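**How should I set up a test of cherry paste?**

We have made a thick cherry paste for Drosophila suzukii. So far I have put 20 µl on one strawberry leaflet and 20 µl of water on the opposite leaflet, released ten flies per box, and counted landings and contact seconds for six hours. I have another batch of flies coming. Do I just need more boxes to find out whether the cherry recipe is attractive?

Change the blank before adding boxes. Your water may be gone in an hour or so, while the paste remains. Even plain agar can receive several times as many visits as water, so beating water says little about cherry.

Heat agar in water with nothing added, and set 20 µl droplets on the leaflets without scalding them. Start around 1–2%, checking without flies that they stay raised and paste-sized for six hours.

Give some boxes paste against agar, which tests the recipe, and others agar against water, which measures the pull of the blank itself. Randomise sides and provide a separate drinker. Log drying times and continue scoring dried spots.

Within each pairing, run a paired test on landings with boxes as replicates, and model contact time separately. Report paste-to-agar ratios with confidence intervals, then repeat for the period before drying.

If agar beats water but paste does not beat agar, attraction to the recipe remains unshown. This advice rests on limited laboratory evidence, so keep the agar-versus-water boxes as your own check.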